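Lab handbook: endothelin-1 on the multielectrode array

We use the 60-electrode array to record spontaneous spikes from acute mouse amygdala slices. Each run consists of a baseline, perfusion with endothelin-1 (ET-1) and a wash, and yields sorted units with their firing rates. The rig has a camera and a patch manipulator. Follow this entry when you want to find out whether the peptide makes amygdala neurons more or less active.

Set the dose by what the blood vessels tolerate. Using 10–100 nM to improve penetration fails because vessels in a slice still contract. From about 1 nM, ET-1 constricts them and probably drags neurons relative to the electrodes. A lost unit then looks just like an inhibited one.

1. Dilute the stock serially to 100 nM. Add 25, 50 or 100 µL per 50 mL of bath solution for 50, 100 or 200 pM. The intermediate dilution keeps the volumes easy to pipette.
2. Photograph a large vessel near the electrodes before and during perfusion. Use a fresh slice per dose to avoid carryover. Any narrowing or tissue shift means the dose must come down.
3. Keep the highest dose that leaves vessels and spike waveforms unchanged for 30 minutes. In a patched cell, series resistance should stay within 15% of baseline. Expect about 200 pM and only a partial fall in firing. Going into the vasoactive range for a larger effect makes it uninterpretable.
4. Interleave time-matched vehicle runs to measure drift. Because the array cannot tell whether a quiet cell can still fire, patch some cells and measure firing and threshold current with 500 ms steps from 0 to 500 pA. Enough current should still evoke spikes.
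5. Test receptors at the same dose, using ETB knockdown, 2 nM BQ-788 for ETB or 1 nM BQ-123 for ETA. Run blockers alone too, since BQ-788 can itself increase firing.
6. Repeat any nanomolar silencing at 200 pM or less. Controls cannot rescue it, because vehicle constricts nothing and antagonists also protect the vessels.

These limits rest on sparse, qualitative observations during patch recording, so do step 2 on this rig. The interval from 200 pM to 1 nM is uncharacterized, and cell death at high doses remains unproven.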